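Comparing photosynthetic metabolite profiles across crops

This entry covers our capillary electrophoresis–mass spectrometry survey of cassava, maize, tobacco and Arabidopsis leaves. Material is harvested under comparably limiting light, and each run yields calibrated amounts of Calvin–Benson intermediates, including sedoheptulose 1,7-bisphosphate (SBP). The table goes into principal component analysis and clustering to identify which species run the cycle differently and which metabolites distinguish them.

1. Run every analysis twice, once with SBP and once without. Much of cassava and maize SBP does not acquire label from ¹³CO₂, so species can separate on material outside the cycle. Changing the separation technique cannot remove an inactive pool, and calibration cannot unmask a lookalike compound.

2. Recalculate carbon shares after removing SBP. Each share is amount times carbon number over the summed products, so excess SBP distorts them all.

3. Accept groupings found in both versions. Treat the others as unvalidated, since they depend on the doubtful signal.

4. To interpret SBP itself, give each species humidified, ambient-concentration ¹³CO₂ at growth light and temperature. Freeze-clamp unshaded leaves over ten seconds to sixty minutes, with unlabelled controls. The series distinguishes slow labelling from a plateau.

5. Correct for natural abundance. Where SBP levels off below well-labelled neighbours, multiply its amount by 1 − m₀, with m₀ its unlabelled fraction. Report the total too, because this assumes that only the active pool labels and does so completely.

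6. Remeasure for new cultivars or conditions, as transferability is unknown.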